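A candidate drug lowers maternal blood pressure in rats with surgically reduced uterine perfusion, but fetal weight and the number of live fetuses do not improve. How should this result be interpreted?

The drug is antihypertensive in this model, with no demonstrated fetal benefit. The likeliest explanation is that it acts on the maternal response to placental ischemia while the clips continue to limit blood supply. That is a common result, and because the restriction is mechanical, it doesn't rule out fetal benefit where uterine vessels are able to dilate.

Timing is the next consideration. Much of the fetal loss probably follows soon after clipping, usually on day 14, and later treatment cannot reverse it. A day 19 endpoint also leaves little time for growth to recover. Starting earlier and finishing on day 20 or 21 would be a fairer test.

A third possibility is that benefit and harm cancel out. Flow past a fixed narrowing depends on pressure, so lowering pressure may reduce placental perfusion, or the drug may affect the fetus directly. Unchanged outcomes are somewhat reassuring, but don't establish safety.

Before pursuing any of these, look at the confidence intervals. Studies powered for blood pressure are often too small for fetal outcomes, and if the interval includes a worthwhile gain, such as 10% in weight, the result is inconclusive. Analyze by litter, account for litter size, express survival relative to implantations, and confirm that untreated animals had a clear deficit against shams.

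The most informative next experiment would compare vehicle, the drug and a standard antihypertensive such as hydralazine at matched pressure reduction, with drug-treated shams alongside. Measure uteroplacental perfusion, placental weight, sFlt-1 and fetal drug exposure. Better placental markers than with the comparator would suggest an effect beyond pressure lowering, reduced perfusion would argue for a lower dose, and smaller fetuses in treated shams would flag harm.

If fetal rescue is the goal, also test a model without clips, such as sFlt-1 infusion or the Dahl salt-sensitive rat. Maternal benefit alone could still be valuable by allowing pregnancy to continue longer, which this experiment doesn't test.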